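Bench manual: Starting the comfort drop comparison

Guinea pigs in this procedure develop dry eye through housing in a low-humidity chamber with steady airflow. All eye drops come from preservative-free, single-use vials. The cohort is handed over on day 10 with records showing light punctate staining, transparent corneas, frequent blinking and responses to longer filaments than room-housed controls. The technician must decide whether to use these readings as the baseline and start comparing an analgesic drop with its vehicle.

Use the day 10 readings and randomize now. Postponing to day 21 is appropriate for guinea pigs on continuous 0.2% benzalkonium chloride and scopolamine, whose corneas are injured and nearly numb around day 10 before turning hypersensitive. This cohort is dried by air alone, so that chemical insult is absent, and the required sensitivity is already on record.

1. Allocate whole animals at random, balancing baseline thresholds, because two eyes from one animal are not independent.
2. Begin drug and vehicle on schedule, and keep chamber conditions constant. Restoring humidity could relieve the eyes by itself.
3. At each visit, count blinks and measure eyelid opening before using the filament, since touching changes both.
4. Step down from 60 mm by 5 mm, and log the first length that gives two blinks in three touches. A fixed rule keeps operators consistent.
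5. Assess coded groups in the same session to limit bias and drift.
6. Continue routine slit-lamp and welfare checks. Thresholds that move toward normal relative to vehicle support pain relief when the surface is no worse.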